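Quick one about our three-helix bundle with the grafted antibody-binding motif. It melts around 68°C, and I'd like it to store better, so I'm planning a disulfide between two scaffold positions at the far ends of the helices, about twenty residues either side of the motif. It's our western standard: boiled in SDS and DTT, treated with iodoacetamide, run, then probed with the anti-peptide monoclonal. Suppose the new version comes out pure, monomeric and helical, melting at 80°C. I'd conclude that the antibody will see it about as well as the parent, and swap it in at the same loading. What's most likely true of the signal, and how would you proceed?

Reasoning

The main concern is that an anti-peptide antibody generally needs its epitope to be flexible and exposed, whereas a stabilised bundle could hold the motif in a helix that the antibody binds poorly. A disulfide spanning the motif could therefore weaken binding to the folded protein. What matters here, however, is the state of the protein on the membrane.

Boiling in SDS and DTT should unfold the bundle and reduce the bond, and an 80°C melting point measured with the disulfide intact gives little reason to expect otherwise. Small bundles can partly refold as SDS is removed during transfer and washing, and free cysteines could then reoxidise. Iodoacetamide closes that route by capping them. The extra stability comes from the crosslink, so the capped chain should have no more tendency to refold than the parent, and perhaps slightly less.

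The substitutions or their caps could also alter the epitope directly, but they lie about twenty residues away, well outside the short stretch such an antibody normally reads. Stray alkylation within the motif would affect both versions alike, since they receive the same treatment.

That leaves the amount reaching the membrane. Small proteins can pass through during transfer, but two capped cysteines barely change size or charge, so retention should be similar. A pure, monomeric preparation makes losses to aggregates unlikely, and any disulfide-linked dimers forming in storage would be reduced before loading.

The signal will very probably be about the same as the parent's. Go ahead and swap it in at the same loading, with the usual sample preparation.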